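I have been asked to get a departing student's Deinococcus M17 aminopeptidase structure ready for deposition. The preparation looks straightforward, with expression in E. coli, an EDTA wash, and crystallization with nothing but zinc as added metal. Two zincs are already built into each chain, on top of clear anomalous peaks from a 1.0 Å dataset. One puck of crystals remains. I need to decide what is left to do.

I should measure X-ray fluorescence and collect across the zinc edge before final refinement. Host manganese can outlast EDTA and added zinc at both sites, though how often is unclear, and it would give those peaks too. I will check a back-soaked crystal for manganese (5.90 keV) and zinc (8.64 keV) emission, then compare its anomalous maps at 0.98 and 1.305 Å at equal resolution. Zinc peaks should fall about fivefold at the longer wavelength, while manganese peaks should rise about 1.6-fold. Neighboring metals also rise, so fluorescence must name the element.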